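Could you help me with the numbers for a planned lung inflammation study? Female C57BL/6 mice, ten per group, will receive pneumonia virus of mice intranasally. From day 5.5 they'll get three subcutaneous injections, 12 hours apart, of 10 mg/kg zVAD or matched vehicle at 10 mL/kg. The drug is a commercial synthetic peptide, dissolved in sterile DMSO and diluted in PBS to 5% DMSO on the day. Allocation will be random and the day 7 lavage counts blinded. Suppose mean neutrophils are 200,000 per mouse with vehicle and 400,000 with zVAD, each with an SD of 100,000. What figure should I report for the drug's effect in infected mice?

Comparing a drug with its vehicle works best for chemically defined compounds, because it assumes that the drug is the only active difference between the injections. Preparations made in bacteria can break that assumption by carrying endotoxin, which alters neutrophil recruitment.

Here zVAD is chemically synthesised, so it has no bacterial production step, and the DMSO and PBS are shared with the controls. A 20 g mouse receives only about 0.2 mg per injection. Doubling airway neutrophils from a subcutaneous site would require substantial contamination of that small amount of powder, since trace endotoxin under the skin is a poor stimulus for migration into the airspaces. That is unlikely, and the ordinary comparison applies.

The difference in means is 400,000 minus 200,000. Its standard error is 100,000 × √(1/10 + 1/10), or about 44,700. With 18 degrees of freedom, the critical t value is 2.10, giving a margin of about 94,000.

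The figure to report is an increase of 200,000 lavage neutrophils per infected mouse on day 7 with zVAD relative to vehicle, with a 95% confidence interval of about 106,000 to 294,000. This is a twofold rise, with p approximately 0.0003.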